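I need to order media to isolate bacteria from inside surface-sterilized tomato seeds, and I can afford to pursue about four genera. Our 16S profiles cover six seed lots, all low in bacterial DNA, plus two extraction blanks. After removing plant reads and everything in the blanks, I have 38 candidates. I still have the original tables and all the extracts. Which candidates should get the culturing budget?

Rebuild the shortlist before ordering, because many of those 38 may never have been in a seed. Most reagent contaminants are so dilute that a PCR receives about one copy or none. Two blanks catch only some of them, and the others look like discoveries.

1. Divide each blank extract into about five aliquots and amplify them separately. Check that they share a dominant contaminant. Dividing finished PCR product would conceal the random variation.
2. Return to the tables from before blank subtraction, and remove clusters with fewer than 50 reads.
3. Write down the five leading contaminants in each extraction blank.
4. For each seed lot, find the most abundant of these in that lot's own profile. Call its abundance C. This comparison within the sample matters most.
5. Accept genera above C, including any you deleted for being minor members of a blank.
6. Mark genera between 0.2 × C and C as likely if no blank contains them. Drop everything lower. With C at 20%, for example, the likely band runs from 4% to 20%.
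7. Where there is no consistent dominant contaminant, accept a profile only if qPCR shows a substantial bacterial load. For sparse extracts like yours, use replicate PCRs and keep the recurring genera that controls do not explain.

Both 0.2 and the choice of five contaminants are starting values with a narrow evidence base. Scale each taxon in your blank replicates to that replicate's top contaminant, and put the cutoff where sporadic taxa become sharply more numerous. Verify it with a diluted, staggered mock community, and repeat when reagent lots change.

Buy media for accepted genera first, then spend any remainder on likely ones. The filter cannot resolve a seed resident that is also a dominant contaminant, or exclude bacteria introduced during collection or transferred between lots.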